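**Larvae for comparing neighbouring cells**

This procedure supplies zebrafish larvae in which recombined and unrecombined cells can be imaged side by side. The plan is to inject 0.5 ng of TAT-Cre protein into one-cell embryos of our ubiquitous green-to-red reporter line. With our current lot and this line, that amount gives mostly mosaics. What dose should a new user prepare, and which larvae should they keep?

1. Keep the dose at 0.5 ng. It is too low when whole larvae must convert, which takes about 1–2 ng, but this procedure needs mosaics, and more Cre would make them scarcer.
2. Use the current lot at 0.25 µg/µL, since another preparation may differ in strength.
3. Inject a calibrated 2 nL into the cell, so that each embryo receives the intended amount.
4. Check both channels on day 4, because red alone does not distinguish partial from complete conversion. Keep healthy larvae with adjoining green and red cells for imaging.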